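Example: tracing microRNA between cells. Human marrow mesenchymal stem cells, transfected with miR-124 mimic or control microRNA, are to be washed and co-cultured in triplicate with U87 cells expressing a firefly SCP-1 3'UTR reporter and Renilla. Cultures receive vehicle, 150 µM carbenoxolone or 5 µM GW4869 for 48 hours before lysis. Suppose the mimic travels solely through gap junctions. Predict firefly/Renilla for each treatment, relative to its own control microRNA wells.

I start with what the reporter measures. If miR-124 reaches the U87 cytoplasm, it binds the SCP-1 3'UTR and lowers firefly output, leaving Renilla largely alone. Only the U87 cells carry the luciferases, so lysing the stem cells along with them does not confuse the reading. Both cell types express connexin 43, and I am taking junctions as the only route. Carbenoxolone blocks those channels, whereas GW4869 inhibits neutral sphingomyelinase and reduces exosome release, which here carries none of the mimic.

Could 48 hours of either drug harm the cells enough to distort this? Carbenoxolone at 150 µM is towards the upper end of its usual range and may slow growth, while 5 µM GW4869 is a modest dose. However, Renilla corrects for lost reporter cells, and each treatment is compared with control microRNA wells given the same drug, which removes general effects on expression. To change the pattern, GW4869 would have to destroy enough donors or contacts to stop transfer, or carbenoxolone would have to reduce the signal to near background. I think both are unlikely, and both would be evident from the monolayer or the raw Renilla counts.

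I also wonder whether the block will be complete, since serum albumin binds carbenoxolone and a little transfer could accumulate over two days. At this concentration, present from the start of co-culture, I would expect that to leave slight repression at most, without changing the order.

So I predict that firefly/Renilla will be clearly below its control with vehicle, perhaps 0.5 to 0.7 as a rough illustration, since the exact depth depends on loading and coupling. With carbenoxolone it should return to about 1, or just under. With GW4869 it should remain repressed to about the same level as with vehicle.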